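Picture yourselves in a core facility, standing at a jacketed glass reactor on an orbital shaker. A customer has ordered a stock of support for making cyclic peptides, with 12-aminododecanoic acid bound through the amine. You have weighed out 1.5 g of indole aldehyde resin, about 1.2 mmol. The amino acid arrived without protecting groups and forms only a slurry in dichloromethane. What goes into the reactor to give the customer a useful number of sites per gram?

Start with something that sounds wrong: dissolve your amine, all 24 mmol, in 75 mL of glacial acetic acid. Add that to the resin in 50 mL of anhydrous methanol. Yes, acid protonates amines, but with this excess the condensation still goes.

Now for the decision I most want you to remember. Put in 50 g of 3 Å molecular sieve pellets. Many of you would prefer trimethyl orthoformate, a convenient liquid that works with acid. Expect about a third as many loaded sites if you do. Perhaps it consumes amine or turns the aldehyde into an acetal; we don't know. The evidence is slim, so try both on a little resin before filling a reactor.

Shake for eighteen hours with the jacket at 37 °C. Transfer the suspension away from the pellets, rinsing them with its own liquid. Then reduce for eighteen hours at room temperature with 36 mmol of sodium cyanoborohydride in 25 mL of dry methanol. Vent into the hood, because you make hydrogen and possibly HCN, and segregate the cyanide waste. Wash thoroughly, protect both groups, and assay the Fmoc before writing the label.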